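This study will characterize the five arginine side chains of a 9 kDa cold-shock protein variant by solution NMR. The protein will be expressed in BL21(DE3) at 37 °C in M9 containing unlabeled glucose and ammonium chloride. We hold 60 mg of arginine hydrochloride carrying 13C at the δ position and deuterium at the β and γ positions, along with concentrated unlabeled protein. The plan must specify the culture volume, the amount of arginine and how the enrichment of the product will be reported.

We will use all 60 mg in 500 mL, giving 100 mg/L of free arginine after dividing by 1.2. It will be added at an OD600 of 0.6, followed 30 minutes later by a three-hour induction.

Spreading it over a liter would satisfy a biomass budget of 30–50 mg/L, but that budget overestimates what feedback inhibition achieves. Incorporation is sigmoidal: it stays low up to about 40 mg/L, then rises steeply to over 85% at 80–120 mg/L.

Enrichment will be estimated from 1H–13C HSQC spectra of both proteins. We will calculate labeled-to-reference height ratios for the methyl peaks, whose mean is s, and for each arginine Cδ–Hδ peak, giving R. Reference peaks near the noise will be excluded, and matching will allow for a deuterium shift of about −0.2 ppm in carbon. The mean of 0.011 × R/s will be reported as approximate, because deuteration can inflate heights.

Results elsewhere are mixed. If enrichment is poor, we will test small cultures across 40–160 mg/L, fit a sigmoid and adopt the lowest plateau dose.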